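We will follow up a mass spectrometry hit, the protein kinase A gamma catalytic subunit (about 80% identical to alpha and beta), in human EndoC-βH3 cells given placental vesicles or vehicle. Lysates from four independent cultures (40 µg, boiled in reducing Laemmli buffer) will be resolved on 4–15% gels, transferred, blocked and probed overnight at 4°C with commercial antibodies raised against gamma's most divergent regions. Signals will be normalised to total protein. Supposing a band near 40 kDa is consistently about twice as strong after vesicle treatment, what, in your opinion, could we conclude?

The band's identity depends on abundance as well as antibody preference. Alpha, beta and gamma all run near 40 kDa and will not separate reliably on this gel. Alpha and beta are widely expressed, whereas gamma is largely restricted to testis.

As a rough estimate, 40 µg of lysate might contain 4–10 ng of alpha and beta, against 0.1 ng or less of gamma. Just 1–2% cross-reactivity would then match the gamma signal. Divergent immunogens help, but gamma's roughly 70 differences are interspersed with shared sequence, and overnight incubation gives weak interactions time to develop. Cross-reactivity of that size is quite plausible. The mass spectrometry hit offers independent support only if its peptides are unique to gamma.

Vesicles could also carry in kinase, but doubling the band would require retained vesicles to supply as much as the cells contain, which is less likely after washing.

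The supportable conclusion is that an immunoreactive protein near 40 kDa doubles. It cannot yet be called gamma, and alpha or beta is the likelier source. Assignment requires testing the antibodies against all three recombinant subunits at realistic ratios, checking which isoform-specific knockdown removes the band, and confirming gamma-unique peptides by targeted mass spectrometry.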